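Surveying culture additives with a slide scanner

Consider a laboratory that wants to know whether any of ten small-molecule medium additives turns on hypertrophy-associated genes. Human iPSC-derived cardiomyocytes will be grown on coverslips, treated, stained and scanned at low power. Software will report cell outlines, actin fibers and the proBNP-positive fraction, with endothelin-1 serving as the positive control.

An unremarkable scan does not establish inactivity. Shape measurements and proBNP counts can overlook roughly two- to fivefold increases in NPPA or NPPB, even when the strong endothelin-1 control is detected. This occurs with protein kinase C modulators in one human line at 10x, and should be checked for with other additives and optics. Treat parallel cultures for 24 hours, quantify both transcripts by qPCR, and compare them with vehicle across independent differentiations. Either gene may respond alone. Classify an additive as inactive only when the confidence intervals for both exclude a meaningful rise.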